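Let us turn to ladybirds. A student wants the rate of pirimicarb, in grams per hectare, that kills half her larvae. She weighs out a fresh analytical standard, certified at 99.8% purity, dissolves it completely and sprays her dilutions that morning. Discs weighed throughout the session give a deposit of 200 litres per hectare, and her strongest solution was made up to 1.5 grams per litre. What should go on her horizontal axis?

She should plot prepared concentration times deposit, just as you would expect. You would hesitate if she had started from a commercial formulation, because its true active content can stray from the label and shift every dose together. That calls for assaying the pack and the sprays. But look at what she weighed. It was a certified standard, whose content has already been established. Her top rate is therefore 1.5 times 200, or 300 grams per hectare. She works out the others likewise and fits her curve.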